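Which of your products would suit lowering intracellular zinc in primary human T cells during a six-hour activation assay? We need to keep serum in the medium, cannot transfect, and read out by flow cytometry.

I don't sell products, but I'd choose TPEN, a cell-permeable chelator available from most major suppliers. It works in serum and needs no transfection.

Make a 10 mM stock in DMSO and pilot 1, 2.5, 5, 7.5 and 10 µM, added 30 minutes before stimulation and left in. Medium with 10% serum typically contains a few micromolar zinc, so expect a steep response and keep to one serum lot. Use the lowest dose that lowers zinc without harming the cells, then repeat in at least three donors.

Include matched DMSO, TPEN premixed with equimolar zinc sulfate, and zinc alone, each with and without stimulation. TPEN also binds iron and manganese, and in aerated medium can strip even tightly bound copper. Premixing blocks this too, so rescue can't identify the metal. Alongside TPEN, run the cell-permeable Cu(I) chelator PSP-2 (titrate up to about 10 µM), with and without equimolar Cu(I). If only unloaded PSP-2 mimics TPEN, suspect copper.

Confirm zinc depletion in parallel unfixed wells with about 1 µM FluoZin-3 AM, loaded for 30 minutes and read in the FITC channel. CD69 suits a six-hour readout. Include annexin V alongside your viability dye, since TPEN can trigger apoptosis before membranes leak, and stain in calcium-containing buffer without EDTA.

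If TPEN proves too toxic, use Chelex-treated serum with calcium, magnesium and other trace metals restored. This is gentler and a good independent check, but usually needs a day or more of preculture. Extracellular DTPA is better if your question concerns zinc entry during activation.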